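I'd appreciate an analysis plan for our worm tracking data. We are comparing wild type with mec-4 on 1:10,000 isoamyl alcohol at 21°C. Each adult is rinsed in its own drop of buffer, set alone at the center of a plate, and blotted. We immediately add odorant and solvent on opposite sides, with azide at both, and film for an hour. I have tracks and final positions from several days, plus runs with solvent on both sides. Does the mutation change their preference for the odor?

You can answer that from the recordings you have. The timing concern with mec-4 arises when a washed population is plated together. The mutants then cling to each other for about 15 minutes, and odor must be withheld until they part. Each of your worms was rinsed and tested alone, so it had no others to clump with. Adding the odor at once was appropriate, and the ordinary analysis applies.

1. Draw equal scoring zones around the two spots, and use the same zones and the same one-hour cutoff for every recording. Hide the genotype labels while scoring if you can.
2. Classify each animal as trapped at the odor, trapped at the solvent, or trapped at neither.
3. For each genotype, total the first two classes and calculate (odor − control) / (odor + control). Keep the third class out of this index, so that failing to arrive is not read as indifference.
4. Report separately what proportion reached either spot. If few mutants did, their index will be uncertain and you will need more recordings.
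5. Apply the same scoring to the solvent runs. An index near zero is what you expect if the rig favors neither side.
6. Compare odor and solvent choices by logistic regression, with genotype and day as predictors. Each worm is one observation because each had its own plate. Give a confidence interval for the genotype effect.
7. Extract crawling speed from the tracks and present it beside the choice data, so readers can distinguish movement from preference.

Use a two-sided test, because a slow mutant can still choose the odor more reliably than wild type. State the conclusion for this odorant at this concentration. If you later want to claim a change in sensitivity, collect a dilution series with the same procedure and at the same temperature.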